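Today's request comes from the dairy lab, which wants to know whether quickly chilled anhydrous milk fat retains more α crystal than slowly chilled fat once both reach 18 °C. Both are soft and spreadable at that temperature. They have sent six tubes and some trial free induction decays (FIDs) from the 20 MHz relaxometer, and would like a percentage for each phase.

In such soft fat, one function per phase could misread β/β′ as mostly α. I will record FID plus CPMG echoes and fit gridded amplitudes by non-negative least squares.

I must confine α Gaussians, exp[−½(t/T)²], to 11–13 µs and give β/β′ both 17–45 µs exponentials and exp[−½(Bt)²]·sin(At)/(At) terms. A spans 0.145–0.190 rad/µs, and B is calibrated on aged fat, then fixed near 0.06 µs⁻¹. Semisolid exponentials cover 0.05–2 ms and liquid ones 2–1200 ms. Normalised class sums give approximate percentages. Since these ranges come from cocoa butter, I will verify both treatments by diffraction.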